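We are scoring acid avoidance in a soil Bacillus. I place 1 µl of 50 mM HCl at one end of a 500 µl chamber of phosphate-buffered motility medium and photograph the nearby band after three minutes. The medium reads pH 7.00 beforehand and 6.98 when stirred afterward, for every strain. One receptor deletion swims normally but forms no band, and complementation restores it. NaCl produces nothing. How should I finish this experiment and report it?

Carry on with your band assay. Such assays can mislead when the added acid lowers the pH of the entire chamber, because a mutant may then fail to band through its behavior in acidified medium while still sensing gradients. Your dose mixes to about 0.1 mM, and the measured pH moves by only 0.02 units. Your cells are meeting a local acid source against a steady background, so that concern does not apply.

Repeat the comparison with independent cultures grown to the same density, running wild type, the deletion and the complemented strain side by side. Keep the NaCl control, and include a motile, nonchemotactic strain to show that the band requires steering. Photograph at the same time point, code the images, and measure band intensity relative to the surrounding suspension. Check that the mutant still responds to an unrelated attractant.

If the pattern holds, report that the receptor is required for acid avoidance under these conditions, and include both pH readings. Whether the protein itself detects protons remains a separate question.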